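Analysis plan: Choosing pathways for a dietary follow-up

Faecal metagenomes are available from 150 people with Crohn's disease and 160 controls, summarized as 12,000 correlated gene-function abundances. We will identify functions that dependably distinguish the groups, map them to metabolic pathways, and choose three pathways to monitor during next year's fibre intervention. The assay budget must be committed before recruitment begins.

Pathway choice depends on enough informative functions reaching the mapping stage. We will therefore rank by averaged Gini importance, because SHAP can leave few or no unanimous selections despite comparable accuracy.

Each of ten train/test splits will receive 20 random forests with separate seeds and validation subsets. We will average their normalized importances, sort them in descending order, and retain functions above the point farthest below the line connecting the curve's endpoints. Survivors will be refitted for up to five rounds, recording median AUC and the functions selected ten times, at least eight times and at least once.

If the best-AUC round yields a tiny list, we will examine earlier rounds before mapping. With well-separated groups, pruning could erase whole informative pathways while AUC holds.

Mapping will require a unanimous list that plateaus as splits accumulate and good test AUC close to the unpruned model's. As findings elsewhere are mixed, we will compare SHAP's selection frequencies on these same splits. Reproducibility does not establish biological truth, so independent-cohort confirmation will precede spending.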